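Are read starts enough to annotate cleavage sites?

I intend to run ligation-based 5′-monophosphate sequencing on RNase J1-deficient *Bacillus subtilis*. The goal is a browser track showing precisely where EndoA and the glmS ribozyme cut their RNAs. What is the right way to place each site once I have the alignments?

People usually place the cut just before the peak, but here that lands two nucleotides too far downstream, sometimes four or more for EndoA. Both cuts leave 5′-hydroxyls that ligation misses, and the varying offset defeats automatic subtraction.

Use Rend-seq, end-enriched RNA sequencing that recovers the original ends. Since shifted ends can also appear, confirm with the upstream fragment's 3′ end. Map that by Rend-seq with T4 polynucleotide kinase dephosphorylation in a mutant missing PNPase, RNase R, RNase PH and YhaM. Put each marker where the upstream and downstream ends touch.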